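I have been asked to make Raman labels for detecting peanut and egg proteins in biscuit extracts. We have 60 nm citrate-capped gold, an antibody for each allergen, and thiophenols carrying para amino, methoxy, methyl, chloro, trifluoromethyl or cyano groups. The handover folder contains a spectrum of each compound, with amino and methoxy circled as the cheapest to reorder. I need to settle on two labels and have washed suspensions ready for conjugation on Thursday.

A label's spectrum comes from thiols that have bound to gold by pushing citrate off it. That citrate supplies the charge holding the particles apart, so my choice of reporter also decides whether I will have a suspension on Thursday. The folder cannot tell me that.

I am tempted to trust amino and methoxy because they are polar. However, both donate electrons, and the charge survives best with groups that withdraw them. I should sort by Hammett σp before looking at any peaks.

That gives me cyano at 0.66, trifluoromethyl at 0.54, chloro at 0.23, methyl at −0.17, methoxy at −0.27 and amino at −0.66. Aggregation becomes likely around −0.2, so both circled compounds are out, and methyl is too close for comfort. I will take cyano and trifluoromethyl, then confirm with single-tag spectra that each has a band of its own. Cyano should give me one at 2225 cm⁻¹.

On the day, I will buffer 1 mL of gold, containing 2.6 × 10¹⁰ particles, to 2 mM borate at pH 8.5 for each label. I will add 2 µL of 2 mM reporter in acetonitrile, along with dithiobis(succinimidyl propionate) to link the antibody. After vortexing and five minutes of rotation at room temperature, I will centrifuge for ten minutes at around 5,500 rpm, as our rotor requires, and take up the pellet in 1 mL of 2 mM borate.

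I must withhold judgement until then, because the spin can expose a weak coating. I want a red liquid without violet tint or black deposit, the same absorbance near 539 nm as an uncoated tube treated alike, and a zeta potential near that tube's expected −50 mV. Particle sizing could overlook whatever has sunk, and electron micrographs would show clumps caused by drying.

The evidence for the cutoff is narrow, and our conditions could shift it, so these checks get the last word.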